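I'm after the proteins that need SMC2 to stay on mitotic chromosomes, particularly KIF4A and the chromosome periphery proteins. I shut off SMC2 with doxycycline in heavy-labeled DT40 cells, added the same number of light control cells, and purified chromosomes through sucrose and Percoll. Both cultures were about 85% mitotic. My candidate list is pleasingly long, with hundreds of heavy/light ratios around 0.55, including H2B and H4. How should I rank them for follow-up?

Ratios like these can arise when condensin-depleted chromosomes survive purification poorly, dragging all their proteins down together. Dividing by H4 may simply make contaminants look enriched, so repeat the preparation before ranking anything.

Isolate heavy and light chromosomes separately, quantify their DNA with PicoGreen before adding SDS, and combine equal DNA masses. When the core histones sit near one, rank by log2(R_protein/R_H4), where R is heavy/light.

Fragility is inferred rather than proven. Lower DNA yield per mitotic cell with normal micrococcal nuclease ladders would support poor recovery in your cells.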